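Read hastily, a blot can suggest that a defective mutant of the enzyme TTLL11 still modifies tubulin well. The antibody also detects the same modification on an unidentified protein lying between the two tubulin bands, and that signal persists when tubulin's fades.

An equally quick reading names albumin as the carrier of a lipid-linked oligonucleotide, because the drug emerges from a sizing column where albumin does. Yet that peak can survive albumin's absence, possibly owing to scarcer proteins of similar size. Each reading overlooks other molecules at the same address, a risk that also concerns our dairy users.

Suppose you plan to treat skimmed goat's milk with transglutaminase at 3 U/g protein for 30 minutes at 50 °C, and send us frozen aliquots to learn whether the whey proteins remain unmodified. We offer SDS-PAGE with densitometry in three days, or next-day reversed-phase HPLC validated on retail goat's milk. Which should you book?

Your samples will contain reaction products whose positions nobody has mapped, and whatever lands on a known peak takes its name. Whey protein would receive the credit, as tubulin and albumin do, so real losses could go unreported.

In treated cow's milk, HPLC whey peaks can enlarge while electrophoresis shows monomers declining, probably because cross-linked material co-elutes. We can only suspect this in goat's milk, but would not accept undiminished peaks as proof of intactness.

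Book the gel, specifying non-reducing conditions, a 4–20% gradient and goat milk protein standards. Send identically heated samples at 0, 1, 2 and 3 U/g, with an unheated aliquot. Modification should appear as whey bands fading with dose. Request calibration if you need a percentage.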